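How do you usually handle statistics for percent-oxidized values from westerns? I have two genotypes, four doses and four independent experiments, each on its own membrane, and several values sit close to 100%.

I'd logit-transform the fraction oxidized and fit genotype, dose and their interaction, with experiment as a block. The logit handles the squeezed variance near 100%, and the block absorbs membrane differences. In R, that's lm(qlogis(p) ~ genotype * factor(dose) + factor(experiment)), where p is oxidized divided by oxidized plus reduced within each lane.

- Your n is four, so average any technical replicates first, and don't normalize to the control.
- Exact 0 or 100% values have no logit. Compress all the fractions slightly, for example to 0.01 + 0.98p, and check that the conclusion survives a different adjustment.
- Test the interaction, then compare genotypes at each dose with Holm correction, which emmeans does easily. Check the residuals for uneven spread.
- Plot the individual experiments as percentages, with back-transformed means and 95% confidence intervals.

Beta regression is a good alternative if the residuals still look poor. If your question is sensitivity and the doses span the transition, you could instead estimate log EC50 per experiment and use a paired t-test, although four doses is thin for that. Avoid a paired Wilcoxon test, which can't reach 0.05 with four pairs.

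Where both genotypes are at the ceiling, a lack of difference tells you little, so put any extra effort into intermediate doses.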